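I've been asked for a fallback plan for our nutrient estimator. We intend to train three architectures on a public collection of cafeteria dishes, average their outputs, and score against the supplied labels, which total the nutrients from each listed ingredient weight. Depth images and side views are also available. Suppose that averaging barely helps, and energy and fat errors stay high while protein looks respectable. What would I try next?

All three models would be judged against the same totals, each built from a list of entered amounts. Averaging reduces errors on which models differ. It does nothing about a mistake in the standard itself, and an exaggerated component distorts each total in proportion to what it contributes.

That could produce just this pattern. An oil weight entered a hundred times too high adds a great deal of fat and energy but no protein. Every architecture would predict a normal plate and seem to fall far short. With k of n labels too high by E, mean absolute error gains about kE/n, and the agreement limits suffer more. I could lose a month adding depth to chase an error that no image contains.

The pattern wouldn't prove bad labels, so I'll put an audit at the head of the plan, ahead of any scoring. I'll look for physically impossible values in every split, then check ingredient weights against typical portions and stated totals, even where the dish's mass looks ordinary. After viewing flagged photographs, I'll correct only independently supported errors, recompute all the targets, and log any irreparable dishes as exclusions.

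Later I'll inspect dishes that all three models miss, keeping those that are merely hard. Before proposing new inputs, I'll report the same predictions against supplied and corrected labels, stating how many dishes were changed or removed.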